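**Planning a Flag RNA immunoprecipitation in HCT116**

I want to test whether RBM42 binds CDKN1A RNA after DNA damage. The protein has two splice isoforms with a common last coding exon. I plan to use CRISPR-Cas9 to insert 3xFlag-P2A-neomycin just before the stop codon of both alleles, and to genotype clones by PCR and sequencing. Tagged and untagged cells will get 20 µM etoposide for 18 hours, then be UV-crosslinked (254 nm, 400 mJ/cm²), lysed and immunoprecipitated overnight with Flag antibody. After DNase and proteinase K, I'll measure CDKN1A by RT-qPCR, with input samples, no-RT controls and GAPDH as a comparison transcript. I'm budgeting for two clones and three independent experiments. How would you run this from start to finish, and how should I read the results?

Let's start with the tag. The shared last exon lets us label both isoforms, and P2A releases the resistance protein, leaving a short tail. Could that tail impair binding? It would have to disrupt folding or RNA contact, which small terminal tags seldom do. We'll sequence both junctions, confirm that no untagged allele remains, and blot for normal RBM42 levels, P2A cleavage and p21 induction.

Next, etoposide raises CDKN1A RNA, so more will stick to beads nonspecifically. That could fool us in raw yields, but percent input and equally treated untagged cells account for it.

So we run it as planned, adding vehicle-treated cells if we want to claim damage dependence. We crosslink on ice in minimal PBS, lyse with RNase inhibitor, save 5% input, immunoprecipitate, wash in high salt and confirm Flag capture. DNase, proteinase K, RNA extraction and RT-qPCR follow. Percent input is 5 × 2^(input Ct − IP Ct), assuming equal handling and efficient primers.

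We call association if both clones consistently recover severalfold more CDKN1A than untagged cells, with clearly less GAPDH enrichment and clean no-RT wells. Equal enrichment of both transcripts suggests unselective binding, while no enrichment is inconclusive because UV crosslinking is inefficient.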